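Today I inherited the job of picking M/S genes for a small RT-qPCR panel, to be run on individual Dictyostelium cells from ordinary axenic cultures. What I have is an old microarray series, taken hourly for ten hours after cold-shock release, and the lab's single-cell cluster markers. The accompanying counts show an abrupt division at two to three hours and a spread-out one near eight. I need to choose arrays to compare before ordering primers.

I should pick genes that peak at 5–7 hours and significantly exceed their 3-hour level, leaving the 0–2 hour arrays aside. The abrupt division looks attractive, but it poorly reflects normal M/S expression, and transcripts peak before cells split. By 3 hours I would be picking growth genes, so my panel could read backward. Using arrays changes none of that biology. Since the timing has little evidence behind it, I will check which hours' peak genes overlap our cytokinesis cluster markers and adjust the window before ordering anything.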